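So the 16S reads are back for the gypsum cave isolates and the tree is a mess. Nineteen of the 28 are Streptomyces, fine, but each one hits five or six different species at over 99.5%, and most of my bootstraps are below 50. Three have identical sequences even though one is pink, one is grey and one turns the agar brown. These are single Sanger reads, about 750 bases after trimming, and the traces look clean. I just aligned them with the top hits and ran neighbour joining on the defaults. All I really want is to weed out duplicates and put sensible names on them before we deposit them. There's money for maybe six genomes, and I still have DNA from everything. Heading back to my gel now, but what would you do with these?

I'd deposit them as Streptomyces sp. with strain numbers, and name the other nine to genus too. Even full-length 16S rarely separates Streptomyces species, so better tree settings won't rescue this.

1. Run BOX-PCR on your existing DNA, repeating a few samples to see how much identical strains vary.
2. Compare matching isolates side by side on ISP 2 and oatmeal agar. Call them duplicates only when fingerprints and appearance agree. Keep your three coloured isolates separate for now, and freeze everything.
3. Sequence the six distinct strains that matter most, then use TYGS and ANI against type strains. Species boundaries are about 70% digital DNA hybridisation and 95 to 96% ANI.

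If others need species names, sequence atpD, gyrB, recA, rpoB and trpB, but compare prices first, as extra genomes may be cheaper.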